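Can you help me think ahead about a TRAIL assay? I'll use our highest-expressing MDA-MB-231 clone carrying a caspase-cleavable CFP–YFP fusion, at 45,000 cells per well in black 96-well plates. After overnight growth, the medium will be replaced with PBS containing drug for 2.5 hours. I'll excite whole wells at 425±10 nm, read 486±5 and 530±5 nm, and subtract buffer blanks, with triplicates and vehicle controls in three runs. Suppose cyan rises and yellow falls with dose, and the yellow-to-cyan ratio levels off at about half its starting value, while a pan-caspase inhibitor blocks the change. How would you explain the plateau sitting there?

Start with the intact fusion, which passes energy from CFP to YFP. Caspases cut the linker, giving the reciprocal changes and inhibitor sensitivity you describe. Both fluorescent halves survive, and because you read whole wells without a further wash, they remain there even if cells detach or leak.

Some reporter could stay uncut in cells that have not responded by 2.5 hours. That would raise the plateau, but you need little or none to explain its height, because cleaved reporter still gives plenty of light at 530 nm. CFP's emission tail there is roughly 40–50% of its 486 nm signal, and 425 nm light excites a little YFP directly. As a rough illustration, an intact ratio of 1.5 could fall only to about 0.7 on complete cleavage.

Buffer blanks also leave cellular autofluorescence in both channels. It would need to be a sizeable share of the signal to set the plateau, which is unlikely with 45,000 cells of your brightest clone in PBS. Untransfected cells would show its size.

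The likeliest explanation is therefore that the response is approaching the reporter's optical floor, set mainly by CFP bleed-through plus direct YFP excitation. A halved ratio is compatible with most of the reporter being cleaved, and does not imply that half the cells resisted. To measure any uncut remainder, blot whole-well contents from a plateau dose with anti-GFP, or check whether adding active caspase-3 to their lysate lowers its ratio further.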